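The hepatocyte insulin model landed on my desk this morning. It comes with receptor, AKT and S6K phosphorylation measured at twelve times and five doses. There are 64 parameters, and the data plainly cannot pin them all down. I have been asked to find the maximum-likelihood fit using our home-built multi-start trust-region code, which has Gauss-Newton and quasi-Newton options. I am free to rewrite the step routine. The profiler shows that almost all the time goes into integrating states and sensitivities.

Time courses like these leave many parameter directions barely constrained, and my Hessian only approximates the curvature along them. An exact solution of the full subproblem can follow that approximation's errors in every direction. This is probably why it usually earns fewer successful starts per gradient evaluation than a step confined to the gradient–Newton plane, however cheap the algebra. I shouldn't expect SR1's negative curvature to rescue it, either. I'll write the planar version.

First, from gradient g, I'll take each parameter's distance to the finite bound that −g faces and store it in v. With Hessian approximation B, that gives D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).

Next I need −H⁺ĝ, computed by SVD least squares because H may be singular. If H is indefinite beyond roundoff, the eigenvector with the most negative eigenvalue takes its place. Orthonormalizing this against ĝ gives the two columns of Q, or one if they are parallel.

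Then I'll minimize ĝᵀQq + ½qᵀQᵀHQq exactly for ‖q‖ ≤ Δ, the current radius, and move by DQq. At a bound crossing, I'll pick whichever predicts most improvement among truncating, taking the constrained gradient step and reflecting as often as necessary. Anything predicted to worsen the objective gets rejected.

My bounds stay physiological. Spare effort goes into the Hessian, so I'll accumulate BFGS while using Gauss-Newton and hand over permanently after 50 straight iterations without a radius change. That may help, though it can backfire.

Other labs have had mixed outcomes, so both solvers get a pilot on the same starting points. I'll count endings within two negative log-likelihood units of the best seen anywhere and divide by total gradient evaluations, keeping the count visible in case one solver merely quits early. I'll also track indefinite H and unchanged radii. A clear win for exact steps would change my choice.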